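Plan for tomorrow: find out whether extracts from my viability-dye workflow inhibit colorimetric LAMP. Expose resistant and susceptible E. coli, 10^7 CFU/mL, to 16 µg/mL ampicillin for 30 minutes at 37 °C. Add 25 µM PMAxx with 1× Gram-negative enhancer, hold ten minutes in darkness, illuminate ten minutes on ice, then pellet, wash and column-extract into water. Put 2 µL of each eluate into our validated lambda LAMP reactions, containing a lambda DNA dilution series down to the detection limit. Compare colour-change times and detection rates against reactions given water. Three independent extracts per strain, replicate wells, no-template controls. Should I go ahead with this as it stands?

What could actually reach my 2 µL of eluate? PMAxx worries me first, since active dye could modify the lambda template under room light. But ten minutes of illumination should consume nearly all the azide, and free dye then has to survive pelleting, washing and a column. Dye attached covalently to E. coli DNA can come through, but cannot transfer to lambda. Ampicillin and enhancer should mostly leave with the supernatant. If enough of anything remains to slow amplification, that is exactly what I am trying to detect.

The colour readout depends on acidifying a weakly buffered mix, so residual column buffer could delay the change without touching the polymerase. Eluting in water avoids the usual Tris problem and makes water the right comparator. Leftover guanidine or ethanol would count as real interference from my workflow, and I don't need to identify the culprit to learn whether there is one.

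The strains may give different extracts. Ampicillin could start damaging susceptible cells within thirty minutes, letting dye in and losing some DNA to the wash. That would confound things if I were amplifying an E. coli target, but my lambda is added afterwards in known amounts. At this cell density, the bacterial DNA should amount to nanograms at most per reaction, which LAMP ordinarily tolerates. Testing both strains covers both kinds of extract, and going down to the detection limit exposes inhibition that abundant template would hide.

Could that bacterial DNA supply target itself? Some E. coli carry lambda or related prophages, and a matching sequence would copurify and mask inhibition at low copy number. It is only a possibility for my strains, but water-only blanks would never show it.

I'm going ahead tomorrow, simply making sure that my no-template wells include each eluate without added lambda. With those staying negative, I'm quite sure the comparison will tell me whether these extracts interfere at the volume I use.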